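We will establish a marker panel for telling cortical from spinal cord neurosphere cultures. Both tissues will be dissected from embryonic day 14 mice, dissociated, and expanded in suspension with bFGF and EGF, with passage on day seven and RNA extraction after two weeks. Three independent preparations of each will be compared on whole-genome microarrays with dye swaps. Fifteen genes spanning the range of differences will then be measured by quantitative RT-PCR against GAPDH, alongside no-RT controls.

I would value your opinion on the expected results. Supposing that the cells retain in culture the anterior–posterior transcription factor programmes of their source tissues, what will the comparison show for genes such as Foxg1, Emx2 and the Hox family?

A two-colour array reports the relative abundance of each transcript, so genes that are on in one culture and off in the other give the clearest signals. Anterior–posterior transcription factors behave this way: Foxg1 marks the telencephalon, Emx2 the dorsal forebrain, and Hox genes the hindbrain and spinal cord.

At day 14 the cord is further towards gliogenesis than the cortex, which could contribute to differences in maturation genes. It cannot account for these markers, however, because their territories are set days earlier. Cortex does not pass through a Hox-positive stage as it matures, nor cord through a Foxg1-positive one.

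With those programmes retained, Foxg1 and Emx2 will be strongly enriched in cortical spheres, and Hox genes in cord spheres, with the particular paralogues reflecting the axial levels dissected. The direction should hold across all three preparations and the dye swaps. Quantitative RT-PCR should confirm it, often with larger fold differences because the negative culture sits at array background. These genes will make a sound core for the panel.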